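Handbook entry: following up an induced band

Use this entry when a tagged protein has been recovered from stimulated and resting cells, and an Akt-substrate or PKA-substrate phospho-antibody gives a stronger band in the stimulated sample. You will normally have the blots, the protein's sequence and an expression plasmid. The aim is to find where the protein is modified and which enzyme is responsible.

1. Count every responsive site with basic residues shortly upstream as a candidate, including incomplete motif matches. Find them by mass spectrometry of resting and stimulated protein, and record coverage gaps. Akt-substrate antibodies are advertised for arginines at −3 and −5, yet can recognize PKA-type sites with arginines at −2 and −3. Searching only for the perfect match undercounts what they bind.

2. If there are several candidates, expect any single mutant to keep the band, and design combined mutants now. The untouched sites can still bind antibody. Do not guess how much signal will remain from the quality of the matches.

3. Blot wild type, all singles and the combinations, each with and without stimulus. Divide phospho-signal by total recovered protein to correct for expression and recovery. Then calculate retained fraction = (mutant stimulated − mutant basal) / (wild-type stimulated − wild-type basal). Subtraction isolates the response from constitutive signal.

4. Add substitutions until induction is at background, and test that this mutant still functions, since a damaged protein may lose phosphorylation indirectly. The result implicates the group. To show that a particular member is detected, restore it alone.

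5. Verify each site on endogenous protein with a site-specific antibody that fails to react with the matching mutant. Overexpression can alter phosphorylation, and a motif band that survives a mutation cannot tell you that the removed residue carried no phosphate.

6. Establish the kinase with agonists, inhibitors or knockouts, using known substrates to show that the treatments worked. PKA can phosphorylate even a full Akt consensus, so the antibody's name is no guide.

This advice rests on limited, qualitative evidence from overexpressed protein and may not extend to other antibodies. Step 3 checks it for yours. One substitution can suffice when only one recognizable site is phosphorylated.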